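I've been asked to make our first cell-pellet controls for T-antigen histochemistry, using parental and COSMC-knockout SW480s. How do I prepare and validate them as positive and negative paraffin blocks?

I'd make formalin-fixed, agarose-embedded pellets and process them exactly like your tissues. Expect the parental cells to be most convincingly positive after sialidase, since sialic acid masks much of their T antigen.

- Grow both lines to about 80% confluence and harvest roughly 20 million cells each. Scrape or use EDTA, because trypsin strips surface glycoproteins.
- Wash twice in PBS, spinning at 300 g for five minutes. Save some live cells to confirm the phenotype by flow.
- Resuspend in 10 mL of 10% neutral buffered formalin and fix at room temperature for about 24 hours, or match your tissue schedule.
- Wash, drain well and mix with an equal volume of 2 to 3% low-melting agarose at about 40°C. HistoGel also works, but avoid plasma clots, which add glycoproteins.
- Chill, trim to 3 mm thick, wrap in biopsy paper and process. Embed both plugs asymmetrically in one block, so they stain together and can't be confused.

For validation, cut 4 µm sections and titrate your anti-T antibody or biotinylated PNA, trying 1 to 10 µg/mL for PNA. Use your tissue retrieval method and a carbohydrate-free blocker, then check the following:

- Sialidase, at around 50 to 100 mU/mL for an hour at 37°C, should strengthen parental staining while leaving the knockout negative or only faintly stained. Check your supplier's unit definition.
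- VVA or anti-Tn should stain the knockout strongly, showing that its glycans survived processing.
- Omitting the primary reagent should leave both blank, as should preincubating PNA with 0.2 M galactose.

If the parental cells are weak, check the sialidase on a tissue section, where red cells should become PNA-positive. Scattered bright knockout cells suggest a mixed line that needs recloning. Faint, uniform, galactose-sensitive staining may be residual T antigen even in a complete knockout, since the related chaperone COSMC2, where expressed, appears to act as a weak backup. If you need a stricter negative, knock out the synthase itself, C1GALT1.

Once three separate runs agree, lock the protocol, photograph reference slides and cut sections fresh as needed.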